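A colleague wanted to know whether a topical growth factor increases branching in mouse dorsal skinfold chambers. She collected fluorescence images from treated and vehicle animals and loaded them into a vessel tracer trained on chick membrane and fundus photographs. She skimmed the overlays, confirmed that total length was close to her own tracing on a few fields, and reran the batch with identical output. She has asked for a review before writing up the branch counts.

The tracer produces a branch count by drawing paths through whatever it recognizes as vessel and marking their intersections. A very wide fluorescent vessel can be drawn as many interlaced paths, and one fork can collect several markers. Counts can then approach ten times a person's.

None of her checks would reveal this. The false paths are short and lie on real vessel, so both length and general appearance survive. Identical reruns show only that the software is deterministic.

She should examine the widest vessels first, in both groups. After settling whether capillaries count, she should mark junctions on the bare images there and in a fine-vessel region, then compare the overlay at high zoom. Any loop or rung within a lumen is false, as is a second marker on a fork. The automated/manual ratio should be calculated for each group, since a growth factor that widens vessels could appear to add branches.

If errors are common or unequal, she should count manually, retrain, or report validated length. The tenfold figure has little evidence behind it and is no correction factor.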